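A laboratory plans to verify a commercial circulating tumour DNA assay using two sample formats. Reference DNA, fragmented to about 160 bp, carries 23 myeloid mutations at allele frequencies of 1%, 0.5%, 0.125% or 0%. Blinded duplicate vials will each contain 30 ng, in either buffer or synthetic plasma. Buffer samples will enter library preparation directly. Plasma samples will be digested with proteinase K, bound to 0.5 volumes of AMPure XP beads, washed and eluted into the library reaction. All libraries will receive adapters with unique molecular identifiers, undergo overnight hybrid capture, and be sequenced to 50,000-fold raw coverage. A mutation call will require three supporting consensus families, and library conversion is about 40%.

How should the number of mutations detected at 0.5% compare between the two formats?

I'll start by counting molecules. Thirty nanograms is roughly 9,000 haploid genomes, so a 0.5% mutation has about 45 copies, of which 18 survive library conversion. Raw coverage supplies around 14 reads per converted molecule, enough to recover most families. Buffer samples should comfortably clear the three-family threshold.

What else do the plasma steps do to this DNA? Proteinase K could attack the library enzymes if carried over, and plasma components could inhibit them. However, washing should remove most of both, and even a twofold loss would leave about nine families, so I doubt these would cost many calls.

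The beads matter much more, because AMPure also selects by size. Binding depends on the polyethylene glycol and salt supplied with the suspension. At 0.5 volumes, it retains mainly fragments of several hundred base pairs and longer, leaving 160 bp DNA in the discarded supernatant. Detection falls to about half when recovery drops to 15%, and I would expect only a few percent here. At an illustrative 5%, each mutation averages 0.9 families and has about a 6% chance of reaching three. Deeper sequencing cannot restore the missing molecules.

As written, I expect all or nearly all 23 mutations in buffer, but few or none in plasma, roughly zero to three per vial. That gap would look like a matrix effect but would come from the bead ratio. I would use about 1.8 to 2 volumes of beads, or a dedicated cell-free DNA extraction, and confirm recovery before library preparation. Both formats should then detect nearly all 23.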